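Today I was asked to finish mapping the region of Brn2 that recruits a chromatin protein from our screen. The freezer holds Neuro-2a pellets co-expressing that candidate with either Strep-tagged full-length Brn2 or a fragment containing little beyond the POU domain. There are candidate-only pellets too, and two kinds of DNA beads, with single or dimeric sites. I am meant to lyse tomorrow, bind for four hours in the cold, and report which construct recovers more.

A pull-down reports only on bait that survives the incubation, and a truncated bait can disappear from cold lysate while its parent stays intact. Our normal cocktail leaves the proteasome largely uninhibited, so I could easily mistake loss of the fragment for loss of a binding surface.

All three kinds of pellet will therefore get fresh MG-132 at 20 µg/mL with the cocktail, and I will keep that level through dilution and binding. The precedent is just one Oct4 deletion, so Brn2 may behave differently. To find out, I will try small reactions with inhibitor or DMSO and blot them, beads and all, at both ends of the incubation. I want the final signals for both baits and the candidate to match the initial ones. Failing that, I will revise the timing or inhibitors, because arithmetic cannot replace missing bait.

I should try both bead types, since recruitment may depend on how Brn2 sits on DNA. The constructs could also have changed candidate abundance. My readout will be the fraction of input candidate recovered, less the candidate-only fraction, with comparable Brn2 on the beads.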